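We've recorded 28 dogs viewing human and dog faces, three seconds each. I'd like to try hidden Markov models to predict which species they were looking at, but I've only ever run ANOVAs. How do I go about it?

Fit one HMM to scanpaths on human faces and another to those on dog faces, then label each unseen trial by whichever model gives it the higher likelihood. The hidden states are essentially regions of interest learned from the data, with probabilities of moving between them. The MATLAB toolbox EMHMM is a good starting point, or hmmlearn in Python.

1. Export ordered fixation coordinates for each trial, dropping any fixation that began before the face appeared.
2. Align the faces to a common size and position. Eye and muzzle locations still differ, so successful prediction may partly reflect face geometry.
3. Set one dog aside and fit both models to the other 27. Three seconds gives only a handful of fixations, so try two to four states with about 20 random starts, choosing on training data only.
4. Classify that dog's trials, repeat for every dog, and average their balanced accuracies.
5. Shuffle species labels within dogs and rerun everything 1,000 times. Your p value is roughly the proportion of shuffles that match or beat your accuracy. Shuffled accuracy should average near 50%. If it is much higher, look for test data leaking into training.
6. Repeat steps 3 to 5 under ten random seeds chosen beforehand, since fits can depend on their starting values. Report all ten results, and call the finding fragile if significance varies.

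For comparison, run logistic regression on dwell time to the eyes, nose and mouth, using the same splits. If it does equally well, the HMM adds little, and it is the better choice if most trials contain only two or three fixations.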